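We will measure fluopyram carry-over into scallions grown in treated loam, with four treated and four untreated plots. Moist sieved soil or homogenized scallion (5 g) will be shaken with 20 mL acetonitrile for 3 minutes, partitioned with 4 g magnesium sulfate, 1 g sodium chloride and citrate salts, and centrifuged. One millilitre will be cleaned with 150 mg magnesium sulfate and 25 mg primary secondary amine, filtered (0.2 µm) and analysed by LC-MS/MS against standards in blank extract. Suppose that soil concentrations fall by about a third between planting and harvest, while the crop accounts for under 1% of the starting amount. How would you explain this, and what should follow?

This is a standard citrate-buffered QuEChERS method. Acetonitrile extracts the residue from the moist sample, the salts separate the solvent from the water, and primary secondary amine removes organic acids, sugars and some pigments. Standards in blank extract compensate for ion suppression. Fluopyram is neutral, stable and moderately lipophilic, with a log P of about 3.3, so it partitions well into acetonitrile.

Could enough be left in the sample, or lost during clean-up, to distort the result? Fluopyram has no acidic group for the sorbent to capture, and it has little tendency to stick to a filter from acetonitrile. Any constant proportional loss would also cancel when harvest soil is compared with planting soil. Ageing may make some residue harder to extract, but that is ordinarily counted as part of dissipation. For the crop to explain the missing third, the method would have to miss more than about 97% of the residue in scallions, which is implausible. Routine spiked recoveries are sufficient here.

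The results therefore mean that fluopyram is persistent and that uptake by the crop is a minor route of removal. The decline reflects some combination of slow microbial degradation, movement below the sampled layer and binding to soil, which these measurements do not separate. Low removal by the crop is expected, because its mass is tiny compared with that of the soil. Assuming first-order loss, the dissipation half-life is roughly 1.7 times the interval from planting to harvest.

Next, compare the concentration in the edible scallion, in mg/kg, with the applicable maximum residue limit, since a small share of the soil burden can still exceed it. Report the crop-to-soil concentration ratio, and use it with the dissipation rate to estimate a plant-back interval. With two thirds remaining at harvest, the following crop will also be exposed.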